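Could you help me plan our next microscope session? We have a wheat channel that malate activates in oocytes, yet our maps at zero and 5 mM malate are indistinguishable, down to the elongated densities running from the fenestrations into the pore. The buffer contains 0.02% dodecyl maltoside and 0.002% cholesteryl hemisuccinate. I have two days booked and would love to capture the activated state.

The usual move is to add more malate, but that may not displace cholesteryl hemisuccinate (CHS), which concentrates in micelles. Its succinate can take malate's place on the binding arginines and apparently keep the pore plugged with lipid.

Extract and purify a fresh batch without CHS, changing nothing else. Spend one day on that protein alone and one on protein with malate. Sort particles by pore and fenestration density, with symmetry off, looking for unplugged classes. The precedent is thin, so if removal makes no difference, try membranes and voltage next.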